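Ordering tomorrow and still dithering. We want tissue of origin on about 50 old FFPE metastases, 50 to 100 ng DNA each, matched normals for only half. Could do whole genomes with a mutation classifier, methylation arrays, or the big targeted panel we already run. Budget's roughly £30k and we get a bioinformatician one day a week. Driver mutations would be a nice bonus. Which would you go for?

I'd go for methylation arrays. They need no matched normal, tolerate FFPE reasonably well and suit one day a week of analysis. Genomes would probably exceed your budget, and fixation artefacts and missing normals would undermine a mutation classifier.

1. Before ordering, confirm that you can access a classifier covering your likely primaries and accepting your array version, as many were trained on 450K data.
2. Get a quote for EPIC arrays with FFPE restoration. I'd allow roughly £15k to £22k for all 50.
3. Check the DNA by Qubit and the Illumina FFPE QC qPCR. You're below the recommended 250 ng, so amplifiability matters, and I'd use the whole aliquot.
4. Pilot eight samples spanning block age and input, including a couple with known primaries. Continue if at least six pass, with around 90% of probes detected, and the known cases classify correctly.
5. Spend the remainder on your panel for drivers, wherever you can extract more DNA.

For any new extractions, macrodissect to at least 50% tumour if possible, since surrounding liver or lymph node can skew the label.

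If the pilot fails or there's no suitable classifier, use your panel plus immunohistochemistry, accepting more unresolved origins. The panel also wins if treatment targets become the priority. Ask tomorrow whether the order can be staged around the pilot.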